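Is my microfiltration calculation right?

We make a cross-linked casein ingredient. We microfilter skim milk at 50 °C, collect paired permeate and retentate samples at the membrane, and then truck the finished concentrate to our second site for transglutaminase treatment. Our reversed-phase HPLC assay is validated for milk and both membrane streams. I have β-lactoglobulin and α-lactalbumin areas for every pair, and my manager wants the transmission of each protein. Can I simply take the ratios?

Best answer: The standard calculation divides permeate concentration by retentate concentration, and its weakness is that anything eluting under a whey peak gets counted as whey protein. That matters when milk meets transglutaminase before filtration. Its whey peaks can swell even while monomers are being used up, most likely through overlap with cross-linked material, and you would need an independent separation such as non-reducing SDS-PAGE.

Your enzyme is added at another site, after the samples have been collected. None of its products can be in your vials, so go ahead with the ratios.

Turn each area into a concentration with that protein's calibration curve. Apply the dilution factors, remembering that retentate is often diluted more than permeate. Then calculate transmission (%) = 100 × permeate concentration ÷ retentate concentration, using samples drawn at the same moment. Give your manager a separate figure for each protein, with the replicate spread and sampling time, because transmission can drift as the membrane fouls. Your validated assay is sufficient for this purpose.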